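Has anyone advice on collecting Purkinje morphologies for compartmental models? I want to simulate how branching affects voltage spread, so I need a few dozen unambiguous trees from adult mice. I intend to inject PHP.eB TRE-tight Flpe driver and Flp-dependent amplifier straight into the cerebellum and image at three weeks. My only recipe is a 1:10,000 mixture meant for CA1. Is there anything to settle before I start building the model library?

Try 1:30 driver to amplifier first, alongside 1:300 and 1:3,000. Purkinje cells are sparse with about 300 times the driver in your recipe, which might leave your library nearly empty. Vary nothing but the driver, include a fixed infection marker in a different colour, and count what fraction of infected Purkinje cells light up at three weeks. Will 1:30 be the best choice for your reconstructions? I would guess it is close, perhaps needing some adjustment. Collect your model trees with whichever mixture gives enough arbors that you can follow separately.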